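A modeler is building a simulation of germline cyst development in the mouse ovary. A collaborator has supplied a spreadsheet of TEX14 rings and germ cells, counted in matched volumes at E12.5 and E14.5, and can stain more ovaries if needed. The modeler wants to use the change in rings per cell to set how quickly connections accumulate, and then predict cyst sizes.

The model's input can be derived from the order in which a bridge acquires its proteins.

1. Let a volume contain N germ cells and B bridges. Abundance is B/N. Each bridge touches two cells, so connections per cell equal 2B/N.

2. Bridges carry RacGAP early, whereas TEX14 accumulates later. If a fraction f has acquired TEX14, the spreadsheet records T = fB. Therefore T/N = (B/N) × f.

3. Comparing ages gives: observed fold change = true fold change × (late f / early f). The staining factor cancels only when f stays constant.

4. Here f rises from roughly 0.5 at E12.5 to roughly 0.9 at E14.5. Unchanged abundance thus appears as an increase of about 1.8-fold, which the simulation would wrongly attribute to added connections.

5. TEX14-positive bridges are a subset of RacGAP-positive ones, so counting double positives returns T again. B must be obtained without consulting TEX14.

6. The collaborator should therefore co-stain RacGAP, TEX14 and a germ-cell marker, and image at z-steps no larger than 0.5 µm. With TEX14 hidden, they should count RacGAP rings or bars joining two germ cells, checking in three dimensions to exclude ordinary midbodies and remnants. They should count N in that same volume.

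7. They should then reveal TEX14 and count partially or completely labeled bridges as T. Nearly all TEX14 bridges should carry RacGAP, or the staining needs checking.

8. Fit connectivity to B/N and maturation to T/B, calculated per ovary. The approximate fractions above are thinly supported, so measure them instead of using them as fixed corrections.

Staining cannot prove that every RacGAP-only ring is open or lasting. Cysts also fragment as they grow, so obtain their sizes by sparse lineage labeling, and never from the TEX14 spreadsheet.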